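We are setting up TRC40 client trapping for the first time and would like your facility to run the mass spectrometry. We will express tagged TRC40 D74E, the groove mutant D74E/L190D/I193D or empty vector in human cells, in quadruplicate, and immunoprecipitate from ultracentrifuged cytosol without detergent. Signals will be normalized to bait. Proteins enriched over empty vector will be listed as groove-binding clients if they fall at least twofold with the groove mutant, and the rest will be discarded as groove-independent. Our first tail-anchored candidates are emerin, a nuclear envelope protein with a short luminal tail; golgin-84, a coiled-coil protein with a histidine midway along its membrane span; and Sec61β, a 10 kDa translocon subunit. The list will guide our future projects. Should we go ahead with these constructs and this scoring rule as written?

The D74E trap suits your purpose because it impairs ATP hydrolysis and holds clients in the cytosol. Ultracentrifugation limits membrane carryover, omitting detergent preserves hydrophobic contacts, and bait normalization handles unequal recovery of the constructs.

The weaker step is treating retention by L190D/I193D as proof of binding outside the groove. That requires two substitutions to disable a long, flexible hydrophobic surface for every client. They should repel an ordinary, uniformly hydrophobic helix, but they leave much of the groove intact.

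Emerin's short luminal tail is normal for a tail-anchored protein, and its nuclear destination does not prevent initial targeting to the ER. Sec61β is an established client whose small size limits peptide counts, but should not reverse its response. Neither gives a reason to change the design.

Golgin-84 is different. Its histidine lies within the segment that occupies the groove, where it could hydrogen-bond or, if protonated, form a salt bridge with an introduced aspartate. The mutant might therefore retain it through the very site you meant to disable. This is an inferred risk, but it would also apply to unknown clients with polar membrane spans. Quadruplicates cannot correct such a bias, and your rule would silently remove those proteins from future work.

I would go ahead with the constructs but change the scoring. Call proteins that fall reproducibly at least twofold groove-sensitive candidates, and keep the other enriched proteins as unresolved. Before excluding any with a predicted membrane span, test whether binding to D74E survives deletion of that span, comparing against soluble input. I expect emerin and Sec61β to fall, while golgin-84 may not. I am confident that the discard rule is unsafe, but much less sure of golgin-84's behaviour or the histidine explanation.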